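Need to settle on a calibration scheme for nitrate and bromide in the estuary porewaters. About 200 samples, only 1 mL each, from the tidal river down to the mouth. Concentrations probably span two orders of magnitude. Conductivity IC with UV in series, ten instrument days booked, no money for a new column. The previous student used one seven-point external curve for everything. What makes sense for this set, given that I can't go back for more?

I'd use separate low and high calibrations, with samples diluted according to salinity. One unweighted curve biases the low results and misses chloride's effect on the peaks.

1. Estimate salinity from a drop on a refractometer. Dilute 100 µL by weight, starting at fivefold for river samples, twentyfold midway and fiftyfold at the mouth. Freeze the remainder.

2. Measure nitrate by UV at about 210 nm, where chloride barely absorbs. Use conductivity for bromide, with UV as a cross-check.

3. Run eight mixed standards from about 0.02 to 5 mg/L, fitted as two overlapping ranges with 1/x weighting. Require readback within 10%, or 20% at the bottom.

4. Spend the first two days checking ranges, resolution and spike recovery at three salinities. If recovery falls outside 90 to 110%, dilute further or match the standards with high-purity sodium chloride, checking its bromide blank. Reserve standard addition for the few stubborn samples.

5. Run about 35 samples daily for six days, mixing sites, with a blank and check every ten and a duplicate every twenty. That leaves two days for repeats, including less dilute runs for low nitrate.

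Review each day's data before continuing. Seawater's bromide to chloride mass ratio, about 0.0035, is a handy check on the saline samples, while very low nitrate in anoxic porewater is probably real.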